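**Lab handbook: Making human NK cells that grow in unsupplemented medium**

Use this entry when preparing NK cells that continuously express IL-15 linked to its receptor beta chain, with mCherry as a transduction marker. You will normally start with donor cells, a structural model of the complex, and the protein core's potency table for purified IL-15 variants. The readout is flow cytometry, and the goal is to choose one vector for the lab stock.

1. **Take ligands from across the potency table, including the weak end.** This step matters most. A potent cytokine fused to its receptor can leave cells effectively starved while an attenuated one maintains them. High local concentration favors binding but does not guarantee that receptors remain available to signal.

2. **Clone each with several linkers.** Cover the modeled distance between termini with both glycine-serine and receptor-derived designs. Linker preference varies by ligand, so a single backbone can hide the best candidate.

3. **Wash out cytokine and measure phospho-STAT5 twice.** Sample at first expression, roughly 15–18 hours after transduction if the vector allows, and near day three. Run starved and IL-15-fed wells to define the range. The early sample separates signaling that faded from signaling that never began.

4. **Gate on mCherry-negative cells too.** Activation there means that the construct is stimulating bystanders despite the tether.

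5. **Select on enrichment.** Calculate the mCherry-positive fraction on withdrawal day five divided by the day-one fraction. Verify high ratios with Bcl-2 and dye dilution, because cells can show phospho-STAT5 once and still fail to survive or divide.

6. **Troubleshoot before ordering tighter binders.** Early signal followed by decline, with SOCS2 and CISH induced, points toward feedback. Consistently low signal, with transgene RNA but neither gene induced, points upstream. Stain surface and total fusion, since mCherry does not measure receptor abundance. Premature receptor degradation is one unproven explanation.

7. **Qualify the stock.** Confirm responses to native IL-2, IL-15 and other common gamma-chain cytokines. Limit expression to NK cells, since self-supporting autoreactive T cells could do harm.

Support for the reversed ranking is slim and comes from mouse IL-2 fusions. It does not show that the weakest ligand always wins, so let this screen decide for human NK cells. Continue using the potency table for soluble supplements.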